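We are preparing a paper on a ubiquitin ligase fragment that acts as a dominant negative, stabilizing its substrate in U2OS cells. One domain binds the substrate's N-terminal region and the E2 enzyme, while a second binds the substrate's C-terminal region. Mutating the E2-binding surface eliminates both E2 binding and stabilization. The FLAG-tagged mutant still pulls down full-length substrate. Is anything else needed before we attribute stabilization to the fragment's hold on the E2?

The domain you mutated also carries one of your two substrate contacts. If the mutation disturbed that contact, the untouched second domain could still retrieve the substrate, and your FLAG pull-down would look normal. Stabilization could then have vanished because the fragment no longer occupies the substrate's N-terminal region.

Make a substrate without its C-terminal binding region, so that recovery depends on the mutated domain. Run it beside the reciprocal deletion and the full-length protein, with both wild-type and mutant fragment. Keep the two-domain construct from your stability assay, as the first domain alone may tolerate the mutation differently. Match substrate inputs carefully, using brief proteasome inhibition if necessary, because only one fragment stabilizes it.

If the mutant retains binding to both deletions, your E2 interpretation is supported, within the limits of a qualitative pull-down. If it loses a deletion that the wild type binds, state that E2 binding and a substrate contact were both disrupted, and that stabilization could depend on either or both.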